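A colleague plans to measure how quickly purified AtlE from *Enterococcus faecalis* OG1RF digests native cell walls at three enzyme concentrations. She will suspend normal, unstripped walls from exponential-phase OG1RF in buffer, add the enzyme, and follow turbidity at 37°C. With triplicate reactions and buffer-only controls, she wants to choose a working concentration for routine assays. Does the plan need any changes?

The plan is sound. AtlE can escape detection, but that happens when JH2-2 supernatant is run on a zymogram containing parental walls. A band appears on autoclaved cells of a poorly cross-linked mutant after 72 hours of renaturation, and it remains open whether cross-linking or the handling makes the difference. Someone hunting for a missing enzyme should therefore try autoclaved weakened and parental cells, with and without acid stripping.

Here, purified OG1RF enzyme will meet its own strain's unstripped walls in suspension, and that combination works without weakening. Her question also concerns the native wall, so a mutant substrate would measure something else. She can proceed as follows.

1. Grow OG1RF for the wall preparation. A JH2-2 stock is no substitute, because OG1RF AtlE barely digests those walls in suspension.
2. Harvest at an OD600 of about 0.3. AtlE digests unstripped exponential-phase walls better than stationary-phase walls.
3. Prepare and wash the walls as usual, omitting any trichloroacetic acid or HCl treatment. Acid stripping abolishes digestion by this enzyme.
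4. Resuspend a single batch evenly in assay buffer, and bring every reaction to the same starting turbidity within the instrument's linear range.
5. Add the three enzyme concentrations in triplicate, giving the controls an equal volume of enzyme storage buffer.
6. Incubate at 37°C and read at regular intervals, mixing before each reading so that settling is not mistaken for digestion.
7. Express turbidity as a fraction of its starting value, fit the early linear decline, and subtract the rate in the controls.
8. Choose a concentration whose decline is clearly faster than the control's, yet slow enough to give several readings in the linear range.

She should go ahead with normal, unstripped OG1RF walls as planned.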